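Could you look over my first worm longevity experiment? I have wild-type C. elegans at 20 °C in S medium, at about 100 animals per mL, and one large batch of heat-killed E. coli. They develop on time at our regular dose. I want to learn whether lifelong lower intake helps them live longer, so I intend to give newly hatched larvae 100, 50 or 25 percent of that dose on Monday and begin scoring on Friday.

Use next week to find out whether those larvae can become adults. Timely growth at your regular dose shows only that it meets their minimum. Heat-killed food may induce dauer arrest after just a twofold dilution, a margin more than ten times narrower than with live cells. That estimate is tentative, so measure yours.

1. Seed L1s at 200, 100, 75, 50 and 25 percent of your dose, with a parallel live-food series. Keep 100 worms per mL, and keep food preparation and storage fixed.
2. Score the proportion of adults every day for seven days. Check a sample of dark, thin, non-pumping larvae in 1 percent SDS, where survival identifies dauers.
3. Keep only doses where nearly everyone matures, as rare escapers would skew your curves. Set scoring dates from the observed development.
4. Confirm adulthood again in the main run, and repeat the pilot for any new batch.

If the lower doses fail, use milder cuts or a richer baseline. If adult restriction would answer your question, simply rear everyone on the regular dose, then wash and split them as young adults.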